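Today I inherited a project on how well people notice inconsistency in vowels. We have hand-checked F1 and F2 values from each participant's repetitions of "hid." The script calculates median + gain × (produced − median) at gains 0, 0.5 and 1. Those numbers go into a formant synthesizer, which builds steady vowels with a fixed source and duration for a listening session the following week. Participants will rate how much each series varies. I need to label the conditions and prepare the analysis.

Can I call these no variation, half variation and full variation? I would hesitate if this formula were driving a live shifter. There, the software must estimate the formants of ongoing speech and filter away very small deviations. Its errors can leave a substantial share behind even at gain 0, so I would have to choose settings from re-measured headphone recordings.

Our sounds are built from numbers ahead of time, however. No natural utterance passes through to the listener, and nothing has to be cancelled. At gain 0, the synthesizer receives identical parameters for every token and makes the same vowel each time. At 0.5, its resonances are placed halfway between the median and the tabulated values. Any error in the original measurements is scaled with the rest of the deviation.

The settings therefore describe the stimuli, and I can use them directly. I will label the conditions 0%, 50% and 100% of the measured deviation in hertz, do my normal listening check for clicks and clipping, and randomize the series. Then I will model ratings against gain, accounting for repeated ratings from each participant.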